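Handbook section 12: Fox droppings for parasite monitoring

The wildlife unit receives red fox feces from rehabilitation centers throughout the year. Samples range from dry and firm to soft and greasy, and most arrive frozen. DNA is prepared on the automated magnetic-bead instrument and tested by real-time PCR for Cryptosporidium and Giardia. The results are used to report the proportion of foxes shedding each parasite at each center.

Direct extraction can leave inhibitors that turn weak positives negative. A solvent wash helps with cat feces, but it is unproven for fox or frozen material, so validate it first.

1. Split homogenized samples of all consistencies, including known positives, into 100 mg pairs. Extract one of each directly as a baseline.
2. In a fume hood, give the other 1 mL of 2:1 (v/v) chloroform:methanol in a resistant tube. Shake for 30 seconds and vortex for 10. Lipids dissolve, while DNA mostly stays behind.
3. Centrifuge for 5 minutes at 2,000 rpm, adjusting until solids separate. Send both liquid phases to halogenated waste. Keep all solids, including interface material, because they hold the DNA.
4. Dry at 40°C for at least 10 minutes to remove all solvent, then extract normally.
5. Spike reactions equally with foreign control DNA. Subtract the same run's mean water Ct from each extract's Ct. A delay above 1 indicates inhibition.
6. Adopt washing if delays shrink and positives amplify no later, since spikes cannot show DNA loss.
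7. Keep spiking, because cleanup is incomplete. Dilute or repurify negatives delayed over 3 cycles.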